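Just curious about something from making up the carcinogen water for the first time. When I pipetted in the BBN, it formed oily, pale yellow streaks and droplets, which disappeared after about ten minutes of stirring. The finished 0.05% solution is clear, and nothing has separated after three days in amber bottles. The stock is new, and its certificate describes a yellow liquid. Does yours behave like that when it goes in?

What you saw is normal for BBN. The neat compound is a yellow, oily liquid that takes a little while to mix into water, so it forms streaks and droplets before dissolving. At 0.05% it is comfortably soluble, and a solution that is still clear after three days is fine to use.

A few habits will keep later batches consistent:

- Add it slowly to water that is already stirring, in the fume hood, using about 0.5 mL per litre.
- Use a positive displacement pipette or weigh it, since it clings to ordinary tips.
- Check the bottom of the vessel for droplets before filling the amber bottles, where they are harder to see.
- Replace the drinking solution once or twice a week, and collect leftovers and rinses as carcinogen waste.

It's also worth weighing the bottles at each change, which gives you a rough intake per cage and catches leaks early.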